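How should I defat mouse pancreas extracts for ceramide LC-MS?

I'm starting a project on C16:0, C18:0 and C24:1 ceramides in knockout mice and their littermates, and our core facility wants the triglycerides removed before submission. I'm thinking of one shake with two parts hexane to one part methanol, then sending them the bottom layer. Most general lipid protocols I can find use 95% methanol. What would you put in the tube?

Use methanol with 2% water. In this partition, 5% water costs more than half your ceramide signal relative to anhydrous methanol, even though phospholipids look fine. At 2% you lose about a quarter, and still curb the triglyceride and cholesteryl ester carryover that dry methanol allows.

For dried extract from about 3 mg of tissue, add 2 mL of hexane and 1 mL of that methanol. Vortex three times for 30 seconds, then spin five minutes at 5,000 rpm. If too much fat remains, try larger volumes or repeat partitions first, rechecking ceramides. Keep water to the minimum that clears enough fat.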